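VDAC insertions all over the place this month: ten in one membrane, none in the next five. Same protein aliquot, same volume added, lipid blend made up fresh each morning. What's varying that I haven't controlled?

Most likely it's the membrane itself: how far it has thinned and how much true bilayer there is. VDAC won't insert into a thick, solvent-rich film, even though that seals beautifully. Insertion is also naturally bursty, so some scatter will remain. I'd check these in order:

1. Thinning and area vary with each membrane. Log capacitance, wait for a plateau, and add protein only within about 20% of your usual good value. For painted films, expect roughly 0.4 µF/cm², and use less lipid if they stay thick.

2. Delivery varies with tip position and stirring. Once diluted below its detergent's CMC, VDAC soon aggregates or sticks to the walls, so the first moments count. Add it at the same spot near the aperture with the stirrer already running, and predilute in detergent buffer if you're pipetting under 1 µL.

3. The aliquot may be changing. Repeated thawing or weeks in the fridge can produce aggregates, giving either nothing or a clump of channels. Spin a fresh aliquot and freeze single-use portions.

4. The daily blend may differ. Chloroform stocks concentrate, small volumes pipette badly and residual solvent varies. Make one large batch with glass syringes, dry portions under vacuum for an hour, and store them under argon at -20 °C or colder.

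5. Detergent and protein carry over in the cup. Clean it identically between attempts, and watch each new membrane for five minutes before adding anything.

Your notebook may separate these quickly. Variation within a day points to thinning or delivery, whole good and bad days to the blend, and a decline over the month to the protein. Then run old and fresh aliquots alternately on one lipid batch, three or four capacitance-matched membranes each.

If nothing inserts within 15 minutes, break and reform the membrane before adding more, as that often brings channels in. Once you have one, perfuse to prevent more. If it stays erratic, fuse VDAC proteoliposomes using a salt gradient.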